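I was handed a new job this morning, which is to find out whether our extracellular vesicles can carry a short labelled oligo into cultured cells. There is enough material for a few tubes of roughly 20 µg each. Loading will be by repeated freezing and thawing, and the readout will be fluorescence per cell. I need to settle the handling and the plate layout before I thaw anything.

My instinct is to pellet the loaded vesicles and discard the unbound oligo. But with this little material, one trip through the ultracentrifuge could leave me next to nothing, and I could not tell dark cells caused by a lost sample from dark cells caused by a poor carrier.

So I will keep everything and let a control measure the background. I will load with 1 nmol in 20 µL of Opti-MEM, then pipette the lot onto about 100,000 cells in 250 µL total. That makes 4 µM. My vesicle-free wells must also get 4 µM, since the cells will probably see mostly unbound oligo in both cases. I want untreated and lipofected wells too.

At 4 hours I will wash the cells, read them, and take the vesicle signal minus the free-oligo signal, noting percent positive as well.

I would reconsider if free oligo entered readily or someone needed the loaded dose. Then I would scale up and purify. Losses are not widely characterised, so I would first check mine on capture beads, staining a vesicle marker alongside the cargo.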